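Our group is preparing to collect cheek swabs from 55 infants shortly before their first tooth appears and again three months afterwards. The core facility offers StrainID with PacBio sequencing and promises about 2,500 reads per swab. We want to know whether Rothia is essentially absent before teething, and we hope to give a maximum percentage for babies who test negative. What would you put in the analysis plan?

Make that maximum conditional on a control. The standard calculation, 3/2,500, gives 0.12%, but a genus forming a large part of a sample can get no reads at all from long 16S-ITS-23S amplicons. Finding Rothia after teething wouldn't validate the earlier negatives. How widely this happens is unsettled, with scant data and differing outcomes among labs, so have your facility checked.

1. Submit two replicates of a mock community that includes Rothia for the full procedure, starting at extraction.
2. Request raw, filtered and unassigned reads, and compare them with the mock's reference sequences.
3. Require all members to be near their expected levels in both final profiles. If the software discards one, correct it and check again.
4. Verify composition and important negatives with short-read V3–V4 sequencing of bead-beaten DNA, including blanks and the mock. Use targeted qPCR where this follow-up must yield a number.

Commit to depth-based maxima only for strains in a mock that passes. In every other case, specify "not detected by this workflow" until independent measurement supports a percentage.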